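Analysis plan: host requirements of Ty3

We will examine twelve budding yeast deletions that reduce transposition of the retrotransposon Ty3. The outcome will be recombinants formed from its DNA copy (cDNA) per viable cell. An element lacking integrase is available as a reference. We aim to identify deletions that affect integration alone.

Recombination requires cDNA, and Ty3 needs integrase to make it. An integrase-free reference would therefore let early defects pass. We will measure intact, integrase-free and active-site elements together, using one reporter and at least three independent isolates each. For plasmid-expressed Tf1 in fission yeast, dead integrase retains about two-thirds of recombination and absent integrase half, but Ty3 needs its own figures.

Every candidate will be immunoblotted for integrase and the structural protein Gag. An active-site control with normal integrase levels and background transposition will be our baseline if it reproducibly exceeds the integrase-free element.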